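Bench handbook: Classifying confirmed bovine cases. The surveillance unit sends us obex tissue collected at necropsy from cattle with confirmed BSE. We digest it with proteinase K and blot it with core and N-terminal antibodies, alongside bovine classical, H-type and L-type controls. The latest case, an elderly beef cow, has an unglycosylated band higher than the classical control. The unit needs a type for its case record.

1. Check the tissue's origin. In rodent recipients, BSE from a goat can give a higher, scrapie-like band, so typing those brains needs individual blots and relative efficiencies in ARQ, VRQ and bovine PrP mice. This obex is the cow's own. No recipient has intervened, and routine molecular typing applies.
2. Verify digestion and separation of the controls, because incomplete digestion or uneven running can mimic a size difference.
3. Compare the unglycosylated band with controls on the same gel. H-type runs higher than classical BSE, while L-type runs slightly lower.
4. Read the N-terminal antibody blot. H-type retains the epitope and binds strongly, whereas classical and L-type BSE bind weakly or not at all.
5. Measure glycoforms on an unsaturated exposure, since saturation distorts their proportions. Classical BSE is dominated by the diglycosylated band, which is markedly less prominent in L-type.
6. Record this cow as H-type if antibody binding agrees with the higher band. If the features disagree, repeat the blot and refer any unresolved result to the reference laboratory.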